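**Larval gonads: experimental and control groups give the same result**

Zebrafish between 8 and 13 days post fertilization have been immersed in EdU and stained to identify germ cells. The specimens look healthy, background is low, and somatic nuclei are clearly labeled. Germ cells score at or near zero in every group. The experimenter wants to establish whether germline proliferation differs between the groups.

**Likely cause.** EdU immersion can fail in dividing germ cells at these stages, even when most adjacent cells label. A somatic control cannot exclude this failure. Weak incorporation is a possible but unconfirmed explanation.

**Diagnosis.** Findings are inconsistent across laboratories, so check your own wild types. Count germ cells every other day from day 8 through day 14. An expanding but unlabeled population means the assay is at fault. Higher doses, injection or other analogs would need the same validation.

**Remedy.** Keep EdU for soma and switch to phospho-histone H3 (pHH3) for germ cells, as it involves no uptake. Steps 5 and 7 matter most for getting enough positives.

1. Fix at 4°C overnight in 4% paraformaldehyde. Transfer to methanol at −20°C for a minimum of 16 hours.
2. After rehydration, bleach if required (3% H2O2, 0.5% KOH, 10–15 minutes) and permeabilize using proteinase K.
3. Block in 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO in PBS for one hour.
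4. Bind rabbit anti-Vasa and mouse anti-pHH3 at 4°C overnight.
5. Amplify pHH3 with an HRP-conjugated secondary and fluorescent tyramide. Visualize Vasa with a fluorescent secondary (1:500), and include DAPI.
6. Acquire the full gonad in slices no more than 5 µm apart, recording each cell once.
7. Accept Vasa-positive cells whose whole nucleus carries pHH3. Restricting the count to metaphase and anaphase overlooks prophase.
8. Compute 100 × positive germ cells / total germ cells for every gonad.

Establish digestion, primary antibody and tyramide conditions on surplus wild types alongside a no-primary control, and apply them uniformly.

**What to expect.** Wild-type values may climb from roughly one in six on day 8 to over half on day 10, so match stages tightly. Amplification may also pick up G2 cells, which makes the values unsuitable for calculating division rates or comparing with somatic EdU. A real difference may take about two more days to appear in cell counts. Use TUNEL or cleaved caspase 3 to see whether death contributes.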